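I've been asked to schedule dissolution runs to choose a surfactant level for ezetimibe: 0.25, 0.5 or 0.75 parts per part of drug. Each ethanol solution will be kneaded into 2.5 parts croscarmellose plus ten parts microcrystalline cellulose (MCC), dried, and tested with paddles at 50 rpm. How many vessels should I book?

Before counting, I notice that every arm dries the filler along with the drug. A shared processing step can impose its own limit on a rate, hiding the variable under test. Ezetimibe dried with MCC can stay slow even with triple the surfactant, despite good solubility and little crystallinity. I might get three matching curves and call surfactant useless, however many replicates I ran.

Order of addition therefore comes first. Adding MCC after drying can roughly double ezetimibe's early release, but labs' results are mixed, and drying with it speeds some formulations.

At 0.5 parts surfactant, I'll load croscarmellose alone, dry for a day at 40 °C, sieve to 0.3–0.85 mm and blend in MCC. I'll book nine vessels for triplicates of this, a dry blend, and the same composition dried with MCC and sieved alike. Nine more will cover the surfactant series by the faster route.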